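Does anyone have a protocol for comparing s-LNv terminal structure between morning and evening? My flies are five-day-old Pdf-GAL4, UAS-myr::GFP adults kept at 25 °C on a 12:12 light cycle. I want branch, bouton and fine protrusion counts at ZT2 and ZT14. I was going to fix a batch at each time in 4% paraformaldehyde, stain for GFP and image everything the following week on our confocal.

Your plan will work for gross arbor spread and branching, but the protrusions must be counted in freshly dissected, unfixed brains. These boutons normally bear many thin filopodia that vanish on fixation, probably because such narrow membrane structures are poorly stabilised. The arbor still looks fine, so you could miss a daily change without any warning. Brighter staining cannot recover them, and you should not assume stronger fixation will save them.

1. Use the same reporter, copy number and temperature throughout. Membrane-targeted labels and temperature may themselves affect remodelling.
2. Run a pilot with repeated stacks of fresh brains. Note when beading, swelling or sustained count changes start, and set your time limit before that point.
3. Offset two incubators so that ZT2 and ZT14 coincide. Alternate between them, spreading dissections over several days to keep each window narrow.
4. Dissect one brain in physiological saline without pulling on its dorsal surface. Leave out fixative, detergent and mounting medium.
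5. Stick it to poly-lysine-coated glass under saline, posterior surface towards the objective. Put spacers beneath any coverslip.
6. Image native GFP at once, using a high-aperture water-immersion objective, low laser power and fast stacks. Record the delay. Finishing within about 15 minutes is a practical starting point, to be adjusted by your pilot.
7. Score branches, boutons and filopodia separately, blind or automatically. Report filopodia per bouton and per terminal, with the brain as the replicate.
8. Plot counts against delay and reporter brightness to check for trends. Confirm important arbor shape differences with cytosolic GFP, which may show filopodia poorly.

Should you later want to use a fixative for protrusions, image the same terminals before and after it and calculate retention = fixed count / live count at both times of day. Bear in mind also that an explant may behave differently from a brain inside the fly.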